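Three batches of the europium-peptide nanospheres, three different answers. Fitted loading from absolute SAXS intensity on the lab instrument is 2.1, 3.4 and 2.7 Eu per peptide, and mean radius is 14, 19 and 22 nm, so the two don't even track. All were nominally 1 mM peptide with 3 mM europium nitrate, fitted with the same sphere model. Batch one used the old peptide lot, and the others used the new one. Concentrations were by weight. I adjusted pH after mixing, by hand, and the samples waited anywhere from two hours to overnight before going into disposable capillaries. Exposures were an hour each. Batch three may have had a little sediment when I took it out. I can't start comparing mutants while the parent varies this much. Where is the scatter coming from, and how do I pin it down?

My best bet is that you have two problems: the radius really varies with preparation, while much of the loading scatter comes from the measurement.

For size, suspect pH adjustment first, then ageing. Each drop of base creates a local pH spike that can nucleate particles or europium hydroxide, and growth may continue overnight. Instead, buffer the peptide beforehand (50 mM MES at pH 6 to 6.5, if assembly allows), add europium last with identical mixing, and fix the temperature and waiting time. Avoid phosphate, and check the final pH.

For loading, single-energy intensity cannot separate europium content from particle concentration and hydration, so errors in either become apparent metal. Indeed, 3.4 exceeds the three equivalents you nominally added, if all the peptide assembled. Peptide powder is often only 60 to 85% peptide, varying by lot, and sediment removes material from the beam. Assay one stock by A280 if it has Trp or Tyr, or otherwise by amino acid analysis, and freeze aliquots. Disposable capillaries also vary in diameter, affecting both scale and subtraction, so use one reusable cell for sample, buffer and water calibration. The lot change cannot be the whole explanation, since batches two and three also disagree.

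To pin it down, first compare early and late frames, if saved, for settling or growth during the hour. Treat batch three's loading as unreliable. Then measure one preparation in three disposable capillaries, and three standardised preparations at equal age in the fixed cell. The first set shows your old measurement error, and the second shows the variation that remains. Follow one by DLS overnight to choose a stable age.

Also pellet an aliquot of each and measure europium by ICP and peptide in both the whole sample and supernatant. The differences give loading independently. Like a homogeneous sphere fit, they count any europium salt accumulated in the particles, so analyse a washed pellet too if you need the bound ratio. If the ICP loading holds steady while the fitted value wanders, use ICP for loading and SAXS for size. Start the mutants once the parent repeats within about 10%, and include a parent in every session.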